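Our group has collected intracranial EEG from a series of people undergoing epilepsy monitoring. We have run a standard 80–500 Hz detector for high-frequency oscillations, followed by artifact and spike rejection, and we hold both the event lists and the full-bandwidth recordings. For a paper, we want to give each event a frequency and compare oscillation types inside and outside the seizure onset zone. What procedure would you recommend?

Above all, measure frequency on the unfiltered recording, with a search that begins well below 80 Hz. An oscillation lasting a few cycles occupies a wide stretch of spectrum, so your detector can respond to the upper flank of a gamma burst. Neither a sharper filter nor spike rejection prevents that. Be prepared for something like one event in five to belong below the band, enough to inflate ripple counts by a quarter or more. Your own fraction may differ.

For each detection, center a one-second raw window on the event and calculate its Stockwell transform, a time-resolved Fourier transform using a Gaussian with a standard deviation of 1/f seconds. Let the Hilbert envelope of the filtered trace identify the strongest instant, and read the raw power spectrum there.

Pick the high-frequency peak within 60–500 Hz. That floor works with 50 Hz mains, whereas 60 Hz interference must be handled beforehand. Glance higher too, because a peak over 500 Hz points to a sharp artifact.

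Call the peak power P, the minimum between 40 Hz and the peak T, and the closest local maximum on the trough's low-frequency side L. Require T < 0.8P and P > 0.5L across the envelope's full width at half maximum. Support for these constants is thin, so adjust them against visually reviewed events on your power scale.

Tabulate three rates per channel: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 to 500 Hz. State the boundaries, as some groups divide at 200 Hz, and record secondary peaks so that simultaneous fast ripples are not lost.

Inspect every patient's frequency distribution. Bunching or a sudden stop at the floor suggests extending both searches downward, line noise allowing. Verify marginal events from their raw cycle lengths. Include gamma in your onset-zone comparison, since dropping it has not been shown to improve localization.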